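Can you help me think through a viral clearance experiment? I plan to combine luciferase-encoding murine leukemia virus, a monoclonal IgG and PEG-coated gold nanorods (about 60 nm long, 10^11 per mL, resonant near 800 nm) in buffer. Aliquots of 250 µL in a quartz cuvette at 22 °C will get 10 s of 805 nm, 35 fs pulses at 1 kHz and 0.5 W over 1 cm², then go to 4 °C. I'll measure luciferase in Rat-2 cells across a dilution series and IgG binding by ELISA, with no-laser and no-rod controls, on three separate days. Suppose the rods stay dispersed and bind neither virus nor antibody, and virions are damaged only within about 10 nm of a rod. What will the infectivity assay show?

The obvious expectation is little clearance, because the rods are roughly 2 µm apart and their damage reaches only 10 nm. Only about one virion in ten thousand is close enough during any pulse. Diffusion reshuffles them between your 10,000 pulses, but that still gives, very roughly, one close exposure or fewer per virion. Even if every exposure were lethal, you would lose only around half.

Bulk heating could undo this, since it would reach every virion. However, 0.5 W for 10 s supplies 5 J, and 250 µL of buffer needs about 1 J per degree. Complete absorption with no heat loss would take the sample from 22 °C to only about 27 °C. Seconds at that temperature, followed by chilling, will not measurably inactivate the virus.

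The first expectation therefore holds. Luciferase across the dilution series should be close to the no-laser and no-rod controls, or at most around twofold lower, with IgG binding essentially preserved. You will see no useful viral clearance.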